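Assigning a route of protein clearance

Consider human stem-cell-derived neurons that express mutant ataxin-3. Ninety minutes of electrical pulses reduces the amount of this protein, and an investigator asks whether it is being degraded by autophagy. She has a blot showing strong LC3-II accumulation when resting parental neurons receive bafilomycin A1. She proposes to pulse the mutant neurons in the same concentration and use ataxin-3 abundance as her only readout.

The neurons used to check the inhibitor were never pulsed. This matters because electrical stimulation can remove most of the LC3-II accumulation that signals a bafilomycin block. Ataxin-3 might then disappear through a pathway wrongly assumed to be closed. The effect has been described in few settings, so each system needs its own test.

That test uses the mutant neurons, since overexpression can alter the response. At minimum, it includes a sham culture with vehicle, a sham culture with bafilomycin, and a pulsed culture with bafilomycin. Pulses occupy the last ninety minutes of an uninterrupted drug exposure. All cultures are harvested immediately, because recovery could restore the markers. LC3-II, corrected for loading, is the main readout, while p62 tends to move less and serves as support.

If LC3-II rises with the drug and remains elevated during pulsing, continued ataxin-3 loss counts against autophagy. If it sinks toward the vehicle level, the route remains undecided. Renewed degradation, reduced autophagosome formation, drug inactivation and injury could each explain that fall, so viability and lysosomal pH should be measured next.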